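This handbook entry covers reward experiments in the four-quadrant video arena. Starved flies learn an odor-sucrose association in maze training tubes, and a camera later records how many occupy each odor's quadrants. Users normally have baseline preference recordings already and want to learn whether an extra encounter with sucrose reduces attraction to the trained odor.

Most people would first rerun the sugar tube with the odor off, but that setting generally spares the memory, however you record it.

1. Offer dried sucrose for five minutes in agar housing vials. These work even after vial training, so changing context is not the aim.
2. Add no scent, because a novel odor shields the memory.
3. Run plain-paper vials alongside to control for handling.
4. Rest the flies on sugar-free agar, then film both groups. Support is limited, so confirm the drop locally.
5. Validate any in-arena feeding against vials, whose essential feature remains unknown.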